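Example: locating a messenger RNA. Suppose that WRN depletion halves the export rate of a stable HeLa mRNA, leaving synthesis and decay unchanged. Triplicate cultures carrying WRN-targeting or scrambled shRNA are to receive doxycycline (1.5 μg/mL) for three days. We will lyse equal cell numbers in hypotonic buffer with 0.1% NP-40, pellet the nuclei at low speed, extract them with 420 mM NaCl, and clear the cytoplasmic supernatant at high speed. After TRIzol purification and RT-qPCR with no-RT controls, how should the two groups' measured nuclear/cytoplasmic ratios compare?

I start from the steady state, where nuclear RNA is roughly synthesis divided by export rate, and cytoplasmic RNA is synthesis divided by its loss rate. Halving export therefore doubles the nuclear pool while barely changing the cytoplasmic one. The nuclear pool adjusts within hours, so three days should suffice.

Could cross-contamination hide this? Nuclei generally survive brief exposure to 0.1% NP-40, so I worry more about cytoplasm left in the pellet, because a stable mRNA is mostly cytoplasmic. As a rough illustration, true ratios of 0.05 and 0.10 with 5% carryover would read as about 0.11 and 0.16. That shrinks the difference but preserves its direction. Erasing it would take carryover that swamps the nuclear signal, which is unlikely with well-lysed, washed nuclei.

I also wonder about recovery, since 420 mM NaCl leaves some nuclear RNA in the insoluble residue. However, a similar proportional loss in both groups cancels in the comparison, and nothing here suggests that the delayed transcripts become less extractable.

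I expect a higher nuclear/cytoplasmic ratio in the WRN-depleted cultures, approaching twice the scrambled value with clean fractions and somewhat less with carryover. The increase should come mainly from more nuclear RNA.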